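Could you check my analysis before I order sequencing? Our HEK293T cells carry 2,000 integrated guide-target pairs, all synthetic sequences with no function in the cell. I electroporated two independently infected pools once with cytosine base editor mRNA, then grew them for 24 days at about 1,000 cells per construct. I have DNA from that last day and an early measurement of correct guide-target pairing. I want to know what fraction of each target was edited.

Most people would start with edited reads over total reads, and that is right here. Late harvests become suspect when dividing cells keep making editor, because any continuing cost lets cells with little activity outgrow edited ones. Your single dose of mRNA and its protein disappeared within days, and the edits are neutral, so the extra weeks gave no such advantage.

Sequence the day 24 DNA. For each guide and position, calculate edited reads / (total reads × correctly paired fraction). Confirm that the two pools agree, then merge them.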